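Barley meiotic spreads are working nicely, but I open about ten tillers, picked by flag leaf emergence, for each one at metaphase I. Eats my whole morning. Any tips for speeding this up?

Try calibrating on spike and anther length, since flag leaf emergence tracks meiosis only loosely.

1. For your next ten tillers, record spike length, anther length and stage from a quick acetocarmine squash. Metaphase I anthers are often around 1 mm, depending on cultivar.
2. Select later tillers by feeling or backlighting the spike through the sheath, leaving short ones to grow.
3. Squash one anther from a central floret. If it's right, fix the other two, which are nearly synchronous.
4. If it's too old, work towards the tip or base, where florets are younger. This should rescue some of your rejects.

On a good day, fix all promising spikes in fresh 3:1 ethanol:acetic acid for 24 hours. They keep for months in 70% ethanol at −20 °C.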